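Whenever cells multiply under a disadvantage, those that avoid it gain ground. Cultures given a gene editor with polyethylenimine, for example, can lose edited cells over successive passages although the edit is harmless. Those cells probably took up the most toxic reagent and lag behind their neighbours.

Hamster cells bred to lack surface sugars show a similar pattern, for unknown reasons. Sugar-bearing cells can take over the stock within weeks, so that a binding test finds little difference from the parent. In each case, the population assayed differs from the one intended.

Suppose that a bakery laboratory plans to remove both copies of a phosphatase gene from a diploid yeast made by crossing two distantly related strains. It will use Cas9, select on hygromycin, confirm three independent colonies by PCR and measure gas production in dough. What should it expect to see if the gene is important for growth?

Colony formation gives unusual cells their opportunity here, as passaging does above, with the deletion as the disadvantage. Nulls may be scarce or sick, but three reasonably healthy, matching clones are also conceivable.

In Candida albicans, independently verified nulls can all be homozygous across most of a formerly heterozygous chromosome, possibly because this rescues them. Whether the baking cross behaves so needs checking. If it does, the gene could look falsely dispensable, while newly homozygous variants move gas production in either direction. Agreement among clones settles neither viability of the parent without the gene nor its function.

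The laboratory should sequence the immediate parent, all three nulls and matched control edits, including single-allele deletions, seeking stretches where allele fractions change from 0.5 to 0 or 1. Stretches unique to nulls would suggest selection. If every null has a long one, it should leave essentiality unresolved and test each in dough against its own add-back.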